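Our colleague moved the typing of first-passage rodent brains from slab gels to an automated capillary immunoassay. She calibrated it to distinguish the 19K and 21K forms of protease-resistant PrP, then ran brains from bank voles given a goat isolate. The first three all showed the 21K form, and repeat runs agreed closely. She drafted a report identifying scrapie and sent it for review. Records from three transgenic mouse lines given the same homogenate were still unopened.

Precise sizing cannot remove the recipient's influence. Genuine goat BSE can produce 21K in voles and some ARQ mice, and even mouse lines sharing a PrP sequence can differ. Type every positive brain against references in the same host. Then compare transmission efficiency, the fraction positive multiplied by a score that falls with longer survival, across ovine ARQ, ovine VRQ and bovine PrP mice. Efficiency lower in VRQ than in both others suggests BSE. Exclude BSE only when this profile and the individual patterns both support scrapie. Evidence is limited, so confirm that your references separate.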